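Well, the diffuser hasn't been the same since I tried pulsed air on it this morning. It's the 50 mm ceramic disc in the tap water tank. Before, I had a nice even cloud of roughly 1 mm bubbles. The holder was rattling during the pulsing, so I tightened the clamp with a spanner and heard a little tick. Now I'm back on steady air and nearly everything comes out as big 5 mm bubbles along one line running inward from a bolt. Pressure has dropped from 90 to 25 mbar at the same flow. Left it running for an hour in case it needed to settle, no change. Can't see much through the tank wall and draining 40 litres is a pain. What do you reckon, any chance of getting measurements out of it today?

You've almost certainly cracked the disc, so today's measurements depend on finding a spare. The tick, the line from the bolt and the pressure drop all point to air escaping through a crack, and it won't settle.

1. Lift the holder out with a little air flowing, which saves draining. If it's fixed in place, siphon into clean tubs so you can reuse the water. To confirm, run it at low flow in a shallow bowl and watch the line bubble first.

2. Fit a new disc on a clean, flat seat with soft rubber gaskets on both faces. Tighten opposite bolts gradually, just enough to seal. Use locknuts and support the holder to stop the rattle.

3. Soak it for about half an hour, then record a fresh steady baseline. A matching disc should give roughly 90 mbar and an even cloud. Recheck after pulsing.

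Without a spare, an aquarium airstone will let you test the pulsing and imaging today, though the sizes won't be comparable. Drying the disc and sealing the crack with epoxy might give you a stopgap for tomorrow, but changes the active area. Keep the data from before the tick, exclude everything after it, and order two discs.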